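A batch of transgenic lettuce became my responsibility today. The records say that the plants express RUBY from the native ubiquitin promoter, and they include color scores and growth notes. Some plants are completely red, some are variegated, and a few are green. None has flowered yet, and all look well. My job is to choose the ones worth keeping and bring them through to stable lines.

A quick plan would keep only the reddest plants and assume a thousand selfed seeds each, overshooting twentyfold or more and perhaps losing whole lines. I should write down 0–50 for every completely red plant. The apparent trouble is male sterility, so I won't take comfort from lush growth or yellow pollen.

My urgent task is therefore to get several sowings of wild type going. When the first red heads open, I'll transfer donor pollen to their stigmas, tag them, and return for seed in about two weeks. Untouched heads will show how badly selfing suffers here, which is worth knowing because the evidence across cultivars is thin.

I want at least double the lines we need, and the variegated plants stay because they are usually fertile and can throw solid red progeny. Even with crosses, I'm planning for tens of seedlings.

I also won't promise homozygotes without progeny tests, as we may have to maintain hemizygotes. If the color is merely a marker, our next construct should use the milder Arabidopsis ubiquitin 10 promoter and pea RBCS terminator.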